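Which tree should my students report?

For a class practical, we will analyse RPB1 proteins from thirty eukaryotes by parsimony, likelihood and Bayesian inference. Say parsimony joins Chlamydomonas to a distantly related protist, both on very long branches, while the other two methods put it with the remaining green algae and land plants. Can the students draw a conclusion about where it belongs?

They can put it with the green plants. What you describe is the familiar signature of long-branch attraction. Fast lineages accumulate matching residues by chance, and parsimony tends to read those as shared ancestry. Model-based methods allow for repeated changes and often cope better.

There is a case in which even strong likelihood and Bayesian support shouldn't persuade you. In deep RPB1 trees, some of the slowest sequences can form an unexpected group that remains after the long branches are taken out. That needs corroboration beyond the gene before anyone accepts it. In your example, though, the odd pair are both fast, and the models return Chlamydomonas to a home already known from its chloroplasts and many other genes.

So teach the ordinary diagnosis. Have the students compare branch lengths and the three topologies, then rerun parsimony without the other long branch to see whether the alga moves back. They should report the green plant placement and describe the parsimony pairing as long-branch attraction.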